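Dear colleague,

A virus particle can sit firmly on a membrane made from thawed endosomes, the cell's uptake vesicles, and never fuse with it. Freezing possibly spoils the membrane's assembly, though binding looks normal. I remember it because ordinary handling can take away one ability and leave another to reassure you.

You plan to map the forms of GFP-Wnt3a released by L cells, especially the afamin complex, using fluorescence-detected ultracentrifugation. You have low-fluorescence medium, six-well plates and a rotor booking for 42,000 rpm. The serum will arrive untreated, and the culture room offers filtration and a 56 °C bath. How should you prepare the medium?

That bath would put a mixture of proteins through a temperature that only some tolerate. The survivors can make the whole seem sound. Your cells would grow and glow, just as the virus still binds, while you underestimated how much Wnt3a travels with its carrier. Your hazard is heat rather than cold, so the endosomes tell us only where to look.

Filter the serum and leave it unheated. Treatment at 56 °C probably damages afamin, and it leaves a diminished 7 S peak amid mostly high-molecular-weight Wnt3a. If house rules require heating, add purified afamin afterwards, before culture. Spin without detergent or concentration and compare areas. Please don't start again when about half the signal still sediments as large assemblies. That is normal, and they appear to be active and to come apart when Wnt-binding proteins are present.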